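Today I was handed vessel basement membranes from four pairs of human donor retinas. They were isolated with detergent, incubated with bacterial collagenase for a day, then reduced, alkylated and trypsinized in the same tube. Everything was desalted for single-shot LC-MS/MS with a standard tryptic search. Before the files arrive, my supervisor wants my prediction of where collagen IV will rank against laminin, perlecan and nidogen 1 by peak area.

The detail that matters is that nothing left the tube between enzymes. Collagenase makes helical fragments that the search will miss, which tempts me to rank collagen IV beside nidogen. That would be about three- to fivefold too low. Its collagenase-resistant NC1 domains are still present and probably supply intense tryptic peptides, although that explanation is untested.

I will predict that collagen IV is a leading component, at roughly 13–21% of matrix area, with α1 about twice α2. Combined laminins may well exceed it, at a fifth to a quarter. I expect perlecan at a tenth or less and nidogen 1 at a few percent.

When the files come, I will drop cellular proteins, calculate 100 × protein area / total matrix protein area, and sum the chains in each family. If collagen IV is faint, I will check solubilization and NC1 peptide signals before blaming the enzyme. These expectations rest on limited evidence and describe signal only, so I will compare them with our replicates and make no claim about mass.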